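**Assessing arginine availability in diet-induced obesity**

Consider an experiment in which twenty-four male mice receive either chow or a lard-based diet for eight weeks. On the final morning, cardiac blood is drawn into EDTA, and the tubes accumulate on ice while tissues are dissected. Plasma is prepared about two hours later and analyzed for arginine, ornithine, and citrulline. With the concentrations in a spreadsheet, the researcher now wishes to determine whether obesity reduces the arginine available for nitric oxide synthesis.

A comparison of group means would be premature, because the wait can alter arginine far more than the diet does. High-fat feeding may lower it by a fifth or a quarter, whereas two hours as chilled whole blood can lower it by four fifths. Arginase is thought to be responsible, and neither cooling nor clean sampling guarantees stability.

First examine each mouse. Arginine ordinarily exceeds ornithine, so arginine under 20 µM alongside ornithine over 150 µM, with little change in their total, points to conversion after collection. An arginine/(ornithine + citrulline) ratio below 0.1 is similarly suspect, since about 0.5 to 0.8 is expected on these diets. No single factor can correct such uneven losses.

The remedy is a new collection in which every tube is centrifuged immediately, before dissection begins. The plasma is quick-frozen, stored at −80°C, and deproteinized promptly when thawed. How often the artifact occurs is not established, so any proposed delay should first be tested against immediate separation using divided samples from both diet groups.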